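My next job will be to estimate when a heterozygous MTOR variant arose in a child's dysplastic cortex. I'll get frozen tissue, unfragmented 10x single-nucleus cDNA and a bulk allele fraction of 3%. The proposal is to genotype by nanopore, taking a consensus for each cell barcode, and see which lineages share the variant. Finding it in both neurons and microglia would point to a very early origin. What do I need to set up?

My date will depend on the most distantly related cell types that I call mutant, so a few false calls could push it much too early. Barcode consensus in this tissue can give about two to ten times the mutants that DNA predicts. I have to deal with that before drawing a lineage tree.

I'll amplify a product containing the barcode, UMI and variant, and get about 50,000 Illumina read pairs per nucleus from the same pool. Then I'll run scMosaicHunter separately on a permissive set, matched by barcode, and a strict set whose UMIs must also appear in the Illumina MTOR reads. Even the permissive set will probably cover only around a fifth of nuclei.

Next comes the benchmark. Assuming equal expression of the alleles, I expect a mutant fraction near 2 × 0.03 × mean(1 − 0.5^n), with n being each genotyped nucleus's UMI count at the site. That is 3% if all have one UMI, approaching 6% with many. I'll compute it for each set and look for severalfold departures.

If both fit, I go on. If only permissive calls are high, any expression findings will need strict confirmation. If strict calls are high, I remeasure the bulk fraction and run verified variant-free material. A large excess in either set, or mutant calls in that control, means tighter read and UMI thresholds. If calls are low, I can't count reference-only nuclei as noncarriers.

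I'll build the carrier list from strict calls. They may miss a lineage, so sparsely genotyped types stay unresolved and won't count toward a late origin.

Microglia matter most here. Labs disagree over whether they carry these variants, so I won't tune my filters to make them negative. If any remain mutant under strict calling, I'll test DNA from individual microglial nuclei, since a sorted pool could contain stray neurons. I'll place the variant before the split between neural and microglial lineages only if that DNA supports it.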